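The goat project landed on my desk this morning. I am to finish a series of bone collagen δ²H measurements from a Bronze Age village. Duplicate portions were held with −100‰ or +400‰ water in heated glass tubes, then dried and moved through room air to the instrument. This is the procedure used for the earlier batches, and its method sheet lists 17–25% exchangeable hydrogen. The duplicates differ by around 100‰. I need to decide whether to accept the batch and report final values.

The apparent share of exchangeable hydrogen in collagen depends on the technique used to measure it, so an expected range is useful only if it comes from a matching procedure. I should confirm that match first.

Trouble arises when someone carries 17–25% over to an evacuated autosampler coupled directly to the analyser. Two hours at 60°C in such a system gives only about 6%, which would separate my duplicates by about 30‰. But these goats were equilibrated in separate tubes and transferred through air. That is offline work, and the range on the sheet belongs to this very procedure. I can proceed in the normal way.

1. I will check that the reference materials agree with their accepted values and repeat within our usual limits, since they determine whether the run is sound.
2. For each goat, I will calculate f = (δheavy portion − δlight portion) / (500α), where α is the fractionation factor between exchangeable hydrogen and water. A 100‰ difference gives 20% with α = 1, or about 18.5% with α = 1.08. Both fit the sheet. I will keep the α used for earlier batches and record it.
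3. I will work out the exchanged pool as δex = α(δwater + 1000) − 1000.
4. I will obtain the final value from (δtotal − f × δex) / (1 − f), using each goat's own f and pairing the reading with the water that portion received.
5. I will report the equilibration, drying and transfer conditions, noting that f was measured, so that anyone pooling data can judge compatibility.

Re-adsorbed moisture may contribute to offline fractions, but that explanation is unconfirmed and gives me no grounds to substitute an online number. Labs obtain mixed results and have no agreed fraction for collagen, so I will check mine against our earlier batches. Provided that they agree and the standards pass, I will accept the batch and send out the values.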